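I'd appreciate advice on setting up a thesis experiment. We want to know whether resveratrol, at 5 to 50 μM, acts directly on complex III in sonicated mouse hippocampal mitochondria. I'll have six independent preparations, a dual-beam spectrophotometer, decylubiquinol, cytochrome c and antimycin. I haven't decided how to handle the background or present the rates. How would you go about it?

Start from the fact that you'll identify the enzyme's contribution by switching it off, in the presence of a compound that can itself give or take electrons. That assumes everything else carries on at the same speed after the switch. When a side reaction draws on the same substrates, it may not, and the error ends up assigned to the enzyme.

Towards the top of your range, resveratrol can increase the antimycin-insensitive rate while leaving the total unchanged. The cause is probably nonspecific electron transfer, though this isn't established. Calculated activity falls even with dose-matched blanks, and your thesis could claim inhibition that you hadn't shown.

So don't put the antimycin cuvette in the reference beam, where you'd record only the difference. Measure the initial rates with and without antimycin separately, for every preparation and dose. Calculate changes from each preparation's vehicle, with confidence intervals across the six, and plot total, insensitive and sensitive rates together in absolute units.

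Then ask which moved. Inhibition is supported when the total declines over a stable background. If the background climbs, test resveratrol without mitochondria, using cytochrome c alone, quinol alone and both, remembering that a negative result leaves open a bypass requiring mitochondrial material. Check catalysis independently by oxygen consumption. Where background accounts for the loss, write that the sensitive rate fell because the insensitive rate rose, and that this does not establish inhibition.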